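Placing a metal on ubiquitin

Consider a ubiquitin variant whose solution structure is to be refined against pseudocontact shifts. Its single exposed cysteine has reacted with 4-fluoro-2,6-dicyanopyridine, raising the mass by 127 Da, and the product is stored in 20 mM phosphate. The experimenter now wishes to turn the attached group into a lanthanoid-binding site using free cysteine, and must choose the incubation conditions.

Analogy with other cyanopyridines suggests millimolar cysteine in any neutral buffer, but this greatly overestimates reactivity. Dilute cysteine generally leaves both nitriles untouched overnight, and adding salt converts just one. Rapid double condensation requires salt and concentrated aminothiol together.

The conjugate (50 µM) is therefore treated with 0.5 M cysteine, 300 mM NaCl, 50 mM Tris-HCl and 10 mM TCEP at pH 7.5 and 25 °C for half an hour. Because the salt effect is only qualitatively characterised, completion is verified by a total mass gain of 335 Da.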